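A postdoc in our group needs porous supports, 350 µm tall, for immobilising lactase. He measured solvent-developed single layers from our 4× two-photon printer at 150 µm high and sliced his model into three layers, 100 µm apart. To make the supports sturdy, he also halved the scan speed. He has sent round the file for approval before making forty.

I would hold the batch. Slow scanning or added power is unlikely to secure layers set too far apart, and a single layer can suggest about five times the spacing that works. The supports could shrink, buckle or disappear during development despite overlapping.

That factor is only a rough guide, so he should develop 350 µm blocks sliced at 5 µm and at 10 to 100 µm, then inspect their profiles. He should keep the coarsest slicing that dependably gives whole blocks of the right height, and regain time with faster scanning.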